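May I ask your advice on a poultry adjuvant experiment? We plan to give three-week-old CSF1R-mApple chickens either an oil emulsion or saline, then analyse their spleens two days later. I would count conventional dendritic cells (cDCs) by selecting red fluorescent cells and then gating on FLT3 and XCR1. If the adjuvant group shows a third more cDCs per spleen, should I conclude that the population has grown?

Cells enter a reporter gate only if they glow enough, so your increase could mean more cDCs or a larger share passing the gate. In unchallenged CSF1R-eGFP chickens, some splenic cDCs have little or no signal, for reasons still unknown. With your different line and an adjuvant, that is a risk whose presence and size need measuring.

Use FLT3 and XCR1 labels that your instrument can separate from mApple, and record without a reporter threshold. Exclude dead cells, which can bind the XCL1 used to detect XCR1. Select the FLT3-high XCR1-positive cluster directly from all live singlets, guided by fluorescence-minus-one controls, and multiply its frequency by the spleen's live cell count.

Next, split that cluster by mApple in every bird, using a wild-type sample for background. Check that any non-red members are MHCII-high and lack the macrophage marker MRC1L-B.

If only the red share rises, report a change in reporter signal. Conclude that the population has grown only if the total defined by FLT3 and XCR1 rises.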